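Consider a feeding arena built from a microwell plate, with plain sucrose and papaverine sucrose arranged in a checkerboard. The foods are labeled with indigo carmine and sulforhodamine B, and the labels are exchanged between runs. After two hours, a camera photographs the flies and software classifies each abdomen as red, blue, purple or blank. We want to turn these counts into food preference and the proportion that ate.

In half these runs, indigo carmine shares a well with papaverine, which reduces its visibility over time. A camera also depends on that color.

Let P flies eat only papaverine food, S only plain food, and M both. The true index is (P − S)/(P + S + M).

Suppose papaverine is blue, and a fraction f of its consumers lose that color. Then fP flies become blank and fM become red, giving

apparent index = (P − S − fP − fM)/(P + S + M − fP).

The index shifts toward avoidance, and fP feeders vanish from participation. Averaging with unaffected runs leaves half the bias. The evidence is only qualitative, so f is unknown and cannot supply a correction.

We must therefore remove the pairing. In every run, label papaverine wells with sulforhodamine B (0.5 mg/mL) and plain wells with indigo carmine (0.25 mg/mL), alternating positions. Compute (red − blue)/(red + blue + purple), and require at least 50% colored flies. Measure dye preference separately on sucrose-only checkerboards.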